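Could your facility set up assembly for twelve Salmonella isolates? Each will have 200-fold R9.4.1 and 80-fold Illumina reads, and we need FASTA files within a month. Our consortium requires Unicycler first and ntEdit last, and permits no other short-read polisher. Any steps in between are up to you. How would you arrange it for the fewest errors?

The open choice is whether to include a rough correction before a fine one. That pays when the rough step fixes something otherwise out of reach and the fine step can undo the harm it causes.

With these reads, medaka followed by NextPolish meets both conditions. Medaka probably repairs repeats while raising the error count into the thousands, and NextPolish brings it down to about six, compared with several dozen on its own.

Your pipeline, however, has to finish with ntEdit, which doesn't undo that damage. Placing medaka before it can leave thousands of extra errors in the final files, whereas Unicycler starts with only tens. We'll therefore use the ordinary route, making the hybrid assemblies in Unicycler and passing them straight to ntEdit with your Illumina reads.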